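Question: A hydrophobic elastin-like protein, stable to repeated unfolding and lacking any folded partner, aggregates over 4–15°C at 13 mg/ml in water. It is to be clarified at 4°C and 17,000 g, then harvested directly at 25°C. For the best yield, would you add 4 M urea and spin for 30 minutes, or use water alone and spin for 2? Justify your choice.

Model answer: Denaturation by urea is no objection, because there is no folded domain to damage.

The important feature is that clarification coincides with the onset of a reversible change needed later for harvesting. Early in such a change, only a minority of the material sediments, and that share grows with time, probably as finer aggregates settle. Suppressing the change protects the first separation at the expense of the second.

Here urea could give an excellent cold supernatant but almost no warm pellet, so the apparent rescue would forfeit the product.

Water and 2 minutes is the better choice. A protein of this kind that is barely aggregating stays mainly in the supernatant. On limited evidence, it loses about a sixth in that time, half as much as in 30 minutes, whereas 4 M urea can prevent its transition up to at least 50°C. Spin briefly, confirm contaminant removal on a gel, warm for 30 minutes, and harvest for 20 minutes at 25°C.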